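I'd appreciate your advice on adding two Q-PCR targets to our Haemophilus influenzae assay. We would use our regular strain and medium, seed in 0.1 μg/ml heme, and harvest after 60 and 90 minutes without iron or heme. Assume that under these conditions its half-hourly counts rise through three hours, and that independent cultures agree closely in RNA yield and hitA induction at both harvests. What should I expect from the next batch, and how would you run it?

Expect usable RNA, and run the batch as you normally do.

A low-heme seed causes trouble in starvation-sensitive strains. Their RNA yields are too erratic for Q-PCR by the time counts peak, and the only sign on the plates may be a modest fall afterward. Those strains need 2 μg/ml heme in the seed.

Yours continues growing for 90 minutes beyond the final harvest, and its transcripts are reproducible at the very times you intend to sample. The 0.1 μg/ml seed is right for such a strain. Adding heme would fix nothing, and it might soften the starvation enough to obscure a weak response in your new targets.

Validate the two new primer pairs for efficiency and specificity. Then grow three independent starved cultures with matched replete controls, take your customary counts, and harvest at 60 and 90 minutes. Normalize to gyrA, and include hitA as the positive control for regulation. Keep the seed at 0.1 μg/ml and go ahead.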